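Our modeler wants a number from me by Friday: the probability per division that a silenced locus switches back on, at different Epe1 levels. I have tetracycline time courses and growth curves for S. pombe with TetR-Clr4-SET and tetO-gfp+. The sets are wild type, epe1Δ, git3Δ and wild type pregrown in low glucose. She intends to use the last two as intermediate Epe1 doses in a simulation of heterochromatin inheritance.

The usual approach is to normalize each off fraction to time zero and fit a decay, but that assumes every culture began in a comparable silent state. Both git3Δ and low glucose can weaken this reporter's silencing before tetracycline, whereas epe1Δ leaves it intact. Their fitted rates would mix starting chromatin with inheritance, and her model would attribute everything to Epe1 dose.

So I will begin with the untreated samples. I will gate at the 99th percentile of GFP-negative cells and compare entire distributions with silenced wild type and an unsilenced control. The evidence for the defect is limited, so I need to see how large ours is.

For sets with matching baselines, probably wild type and epe1Δ, I will calculate retention as the later off fraction over the initial one and fit it against doublings. For shifted sets, I will send the histograms marked "initial silencing defect, inheritance unresolved" and supply no rate. Counting doublings addresses slow growth in low glucose, but it cannot repair the starting difference. She may have to do without intermediate doses.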